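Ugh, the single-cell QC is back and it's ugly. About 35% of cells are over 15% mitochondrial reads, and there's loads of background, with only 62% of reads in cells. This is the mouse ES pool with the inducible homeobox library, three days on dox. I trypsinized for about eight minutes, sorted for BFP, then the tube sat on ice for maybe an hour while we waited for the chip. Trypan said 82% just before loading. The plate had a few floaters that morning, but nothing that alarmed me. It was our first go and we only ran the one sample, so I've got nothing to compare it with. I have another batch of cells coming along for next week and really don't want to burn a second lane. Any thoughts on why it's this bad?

My best bet is that the cells were damaged between harvest and loading. Dying cells lose cytoplasmic RNA, which explains both the high mitochondrial fraction and the background, and 82% by trypan is already marginal because it misses early damage. In order, I'd suspect these causes:

1. The sort followed by an hour's wait is likeliest. Use a 100 µm nozzle at low pressure, exclude dead cells with a far-red dye that won't clash with BFP, and collect into medium with serum. Spin at 300 g for five minutes, wash twice in PBS with 0.04% BSA to remove free RNA, and load within 20 to 30 minutes. Have the chip ready before you sort.
2. Eight minutes of trypsin is more than ES cells usually need. Rinse off the floaters, use TrypLE or Accutase for three to five minutes, and pipette gently.
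3. Induction may be killing some cells, although having only a few floaters argues against it being the main cause. If it is, harvest earlier or lower the dox. In serum/LIF I'd aim for about 24 hours anyway. Potent factors change the transcriptome within a day, and their cells then divide more slowly and die more often, so by day 3 you can be losing your best hits.

Your existing data can help separate these. High mitochondrial reads across all barcodes, including any controls, point to handling, whereas concentration in certain factors points to toxicity. Check gene counts too, since cells with high mitochondrial reads and few genes are damaged, while those with normal complexity may just be differentiating.

Before next week, rehearse without a chip, using spare cells with and without dox. Measure viability with AO/PI or annexin V after dissociation, straight after sorting, and after an hour on ice, and see where it drops. If you're moving to 24 hours, check that the factors, and BFP if it's inducible, are on by then. I'd only load the real sample at about 90% or better, with little debris.

If sorting is the culprit and most cells are BFP positive, replace it with magnetic dead-cell removal. Otherwise, sort a few days earlier if BFP is constitutive. The first run is probably still useful too, after CellBender or SoupX and filtering, though watch for ambient barcodes causing false assignments.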